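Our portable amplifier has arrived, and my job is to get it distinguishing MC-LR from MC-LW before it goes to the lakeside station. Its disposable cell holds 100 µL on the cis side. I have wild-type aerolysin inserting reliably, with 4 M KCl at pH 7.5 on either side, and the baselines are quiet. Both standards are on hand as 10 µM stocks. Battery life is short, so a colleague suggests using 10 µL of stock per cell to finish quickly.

That would put about 1 µM in the cell. The electronics are new, but the pore is still aerolysin, which traps microcystins easily and can keep one for a good fraction of a second. Too much peptide changes the shape of the signal, giving blockades with two levels that often never reopen. I could drain the battery watching a blocked pore.

So I'll dilute each stock to 500 nM in recording buffer. In a final 100 µL, 10 µL gives me 50 nM MC-LR, and 5 µL gives 25 nM MC-LW, which is my ceiling for that congener. Voltage is the better way to save time. MC-LW dawdles at 100 mV, so both standards get 160 mV.

Should events come slowly, I'll look at the live current before touching the pipette. If it drops to one level and recovers, I can wait, even at less than one event per second. If it steps or hangs, I'll dilute and verify the voltage. These doses are only lightly established, so I'll try a short downward dilution series before we leave.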